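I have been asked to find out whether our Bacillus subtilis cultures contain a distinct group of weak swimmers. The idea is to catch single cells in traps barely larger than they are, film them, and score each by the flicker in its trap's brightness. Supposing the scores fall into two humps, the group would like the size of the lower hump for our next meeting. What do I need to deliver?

Above all, I need to plot each low-scoring cell's motion against time and see whether it ever joins the vigorous ones. I will take 3–5 minutes of phase contrast at 50 frames per second, keep the trap's mean intensity between arrival and departure, and run a 5-second window along it. Each window's standard deviation, divided by an empty trap's, gives one point on the plot.

My reason is that E. coli MG1655 and Salmonella LT2 flip between high and low motion in SU8 hydrodynamic traps. One score per film then lumps resting swimmers together with lastingly slow cells. I cannot assume that Bacillus does the same, but I should look, and running more cultures would not tell me.

Frequent visits to the high level would mean that the lower hump exaggerates the weak group. Traces that stay down even in longer films would let me keep the simple scores and compare those cells with dead and motor-stopped ones under the same flow.

I will bring the traces to the meeting with two separate figures, the share of time spent slow and the share of cells that never pick up, and state how long I filmed.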